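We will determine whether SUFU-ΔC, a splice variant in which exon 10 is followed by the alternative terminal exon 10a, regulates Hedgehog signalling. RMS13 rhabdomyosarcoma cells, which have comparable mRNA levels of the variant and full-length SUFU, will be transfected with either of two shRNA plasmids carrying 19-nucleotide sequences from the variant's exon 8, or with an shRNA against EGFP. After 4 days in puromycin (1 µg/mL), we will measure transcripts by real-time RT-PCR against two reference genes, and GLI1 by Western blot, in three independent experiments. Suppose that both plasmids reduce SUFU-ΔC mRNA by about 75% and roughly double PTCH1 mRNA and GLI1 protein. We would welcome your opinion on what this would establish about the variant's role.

Let's draw the two transcripts. Both run through exons 1 to 10, and only then does the variant switch to exon 10a. Exon 8 is therefore in both, and an shRNA recognises its 19 nucleotides whichever ending follows.

Now we ask what our readouts respond to. PTCH1 and GLI1 rise when GLI-driven transcription is released from repression, and full-length SUFU is a major repressor of that transcription. The two mRNAs are comparably abundant and carry identical target sites, so a 75% fall in the variant probably comes with a similar fall in full-length SUFU. That is plausibly enough to double both readouts. For the variant to take the credit, full-length SUFU would have to escape both hairpins almost entirely, which we have no reason to expect.

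Suppose the variant did nothing at all. We would still see its mRNA fall, and we could still see PTCH1 and GLI1 double. Agreement between the hairpins argues against unrelated off-target effects, but both share this problem, and the EGFP control cannot reveal it.

So the result would suggest that reducing total SUFU increases pathway output in RMS13 cells, most likely through loss of the full-length protein, and would establish nothing specific about SUFU-ΔC. We should redesign the hairpins against sequence unique to exon 10a, including its untranslated region, or the exon 10–10a junction, and confirm that full-length mRNA and protein are unchanged. We can then test any remaining effect by rescuing separately with shRNA-resistant versions of each isoform.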